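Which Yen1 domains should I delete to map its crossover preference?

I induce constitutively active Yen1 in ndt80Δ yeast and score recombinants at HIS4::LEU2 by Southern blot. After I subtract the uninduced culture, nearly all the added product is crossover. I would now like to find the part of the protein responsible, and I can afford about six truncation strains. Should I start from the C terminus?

Hold off on the truncations and remeasure the full-length protein with new breaks shut off, because there may be no preference to map. Double-strand breaks continue during ndt80Δ arrest, so your uninduced cells keep gaining noncrossovers. Yen1 probably cuts the young intermediates behind that gain, meaning that you subtract a background the induced cells no longer fully make. That mechanism is inferred, but expect Yen1 to give roughly 1:1 once breakage stops.

Put REC104-FRB into an anchor-away background (RPL13A-FKBP12, fpr1Δ, tor1-1). Let junctions form until 80–85% of cells show full Zip1 synapsis, at around seven hours, then add 1 µg/mL rapamycin. Wait about an hour, having confirmed in a rapamycin-only pilot that junctions and both products level off by then. Take a sample, add 4 µM β-estradiol and collect until twelve hours.

Divide the crossover gain since induction by the noncrossover gain in that same flask. Induce Cdc5 in a parallel strain to show that you can detect real bias. If Yen1 comes out near one, save your six strains.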